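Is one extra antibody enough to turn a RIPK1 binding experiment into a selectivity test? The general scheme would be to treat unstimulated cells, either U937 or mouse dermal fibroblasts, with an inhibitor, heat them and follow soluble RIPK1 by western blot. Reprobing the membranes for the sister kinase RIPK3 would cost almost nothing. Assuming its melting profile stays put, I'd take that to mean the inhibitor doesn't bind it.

Unfortunately, that inference fails in both cell types. Without stimulation, neither shows a detectable RIPK3 shift by western blot with 20 µM GSK′872, the standard RIPK3 inhibitor, which demonstrably binds the purified kinase domain. Your reprobed membrane could make a dual inhibitor look selective.

Use a dye-based melt of that purified domain instead. Per 25 µl, add SYPRO Orange and 6.5 µg human or 10 µg mouse protein. Set up vehicle, 30 µM GSK′872 and serial threefold dilutions of your inhibitor starting at 30 µM. Scan 25–80 °C at 1 °C per minute and look for changes in melting temperature.

Follow with an activity assay. For the mouse enzyme, ADP-Glo works at 10 nM RIPK3 and 10 µM ATP for four hours, with 1 µM GSK′872 as the fully inhibited reference.

This only addresses binding outside cells, but two negatives beside two GSK′872 positives mean your inhibitor probably misses the domain. Keep your membranes for RIPK1, and buy recombinant protein for RIPK3.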